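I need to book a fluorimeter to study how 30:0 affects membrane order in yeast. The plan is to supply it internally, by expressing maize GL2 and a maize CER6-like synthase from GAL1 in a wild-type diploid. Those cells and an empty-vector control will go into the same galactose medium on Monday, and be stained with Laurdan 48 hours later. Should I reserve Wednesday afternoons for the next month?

One might fear that galactose itself alters the membranes, but your control gets the same sugar. Your calendar does assume that enzymes able to make a compound will make it under the conditions you pick. Product range can shift with culture conditions, leaving a downstream experiment without its treatment. Your Wednesday cells will probably hold extra fatty acids up to 28:0 and no detectable 30:0, so you would attribute any effect, or lack of one, to a molecule that wasn't there.

Hold the booking. Maize pairs that only boost existing products under GAL1 do make 30:0 with the GPD promoter, glucose and 72 hours of growth. Which change is responsible is an open question, so make all three. Use high-copy plasmids in your diploid, with selective medium at 30°C. Check by GC-MS that 30:0 appears with the pair and not with empty vector or either gene alone, then reserve Thursdays for cultures started on Mondays.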